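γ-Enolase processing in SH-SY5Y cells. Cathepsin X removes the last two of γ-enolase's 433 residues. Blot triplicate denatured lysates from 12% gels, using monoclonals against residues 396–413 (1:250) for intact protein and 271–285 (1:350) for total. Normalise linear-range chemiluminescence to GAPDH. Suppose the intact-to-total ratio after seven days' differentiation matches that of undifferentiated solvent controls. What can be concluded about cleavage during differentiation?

A γ-enolase molecule that meets cathepsin X during differentiation loses residues 432 and 433 and retains residues 1–431. It is then lysed out of the cell, unfolded in SDS, run through the gel and presented to the antibodies as an essentially linear chain. What matters is whether anything at that point distinguishes it from a molecule that was never cut.

The antibody intended to report intact protein recognises a site within residues 396–413. That stretch ends 18 residues before the new terminus and remains complete after cleavage. For the antibody to discriminate, removal of two distant residues would have to abolish most of its binding. A conformational effect might be conceivable in the folded protein, but it is very unlikely on a denaturing blot. The 271–285 epitope is also retained, so both antibodies should detect both forms.

Migration offers no rescue. The missing dipeptide weighs roughly 0.2 kDa out of about 47 kDa, or around 0.5%, which an ordinary 12% gel will not resolve. Cleaved and uncleaved molecules therefore arrive in the same band and give the same two signals. Whether none, half or all of the protein had been trimmed, the ratio would be essentially unchanged. Linear detection and GAPDH normalisation cannot restore the distinction, and GAPDH largely cancels from the ratio anyway.

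Nothing can therefore be concluded about cathepsin X cleavage during differentiation. The matching ratio is the expected result of measuring total γ-enolase twice, although each signal can still report changes in abundance. Measuring cleavage requires an antibody that depends on the intact extreme terminus or the new terminus at residue 431, validated against full-length and truncated proteins, or targeted mass spectrometry of the two terminal peptides. Cathepsin X inhibition or knockdown would then test whether that enzyme is responsible for any change.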